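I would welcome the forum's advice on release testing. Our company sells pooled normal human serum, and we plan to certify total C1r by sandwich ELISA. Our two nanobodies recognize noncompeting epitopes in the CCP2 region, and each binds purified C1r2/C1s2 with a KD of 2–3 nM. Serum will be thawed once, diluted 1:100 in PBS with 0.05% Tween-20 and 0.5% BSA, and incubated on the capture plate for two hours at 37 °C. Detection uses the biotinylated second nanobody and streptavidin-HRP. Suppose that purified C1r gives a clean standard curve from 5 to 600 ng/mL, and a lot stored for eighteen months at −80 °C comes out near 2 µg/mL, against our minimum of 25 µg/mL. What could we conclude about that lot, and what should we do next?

Does this result show that the lot lacks C1r? At 1:100, 2 µg/mL becomes 20 ng/mL and the minimum becomes 250 ng/mL, both within the curve. But that curve only establishes that I can measure purified C1r.

Could storage explain it? I would not expect such a loss at −80 °C with one thaw. Could it be a hook effect? Normal serum at this dilution should lie within or near the calibrated range, so that is unlikely. Competition between the nanobodies is excluded, and their binding to C1r2/C1s2 argues against masking by C1s.

What, then, does serum contain that my binding tests lacked? It contains C1q. Most circulating C1r sits within C1, with the tetramer held among the C1q collagen stems. CCP2 epitopes exposed on the free tetramer could be obstructed there, and losing either would defeat the sandwich. The assay might be reporting only a small accessible fraction.

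Wouldn't dilution release the rest? C1 assembly depends on calcium, so dilute, warm conditions may loosen it, but the buffer has no chelator and I cannot assume complete dissociation. Activation and binding of C1 inhibitor might also alter recognition, although the inhibitor targets the protease domain, making it a weaker suspect.

Would spike recovery settle this? No, because added free C1r could be recovered well while endogenous C1r stayed hidden.

So what do I conclude? The lot is not yet shown to be deficient, and I would hold it. I would retest it beside fresh normal serum with independently measured C1r, each with and without pretreatment in 10 mM EDTA to dissociate C1, keeping EDTA in the corresponding diluent and standards. I expect both sera to read low untreated and rise with EDTA. I am fairly confident that the assay is at fault, and less sure that C1q is the cause. I would reject the lot only if it stays low when the reference reads correctly.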